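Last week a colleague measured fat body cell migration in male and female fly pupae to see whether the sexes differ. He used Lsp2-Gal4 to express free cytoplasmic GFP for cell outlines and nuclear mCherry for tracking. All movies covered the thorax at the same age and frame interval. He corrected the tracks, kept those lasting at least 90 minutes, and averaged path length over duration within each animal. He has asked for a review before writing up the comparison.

Reading speeds straight from fluorescent cells is routine, though it can go wrong when the fluorescence comes from an actin-binding reporter. In pupal fat body with this driver, Utrophin-GFP slows migration and visibly reorganizes actin, while GMA-GFP changes speed even though the images look sound. Had he used either, I would have recommended LifeAct-GFP and asked for nuclear tracks with and without it, however familiar his line was.

His green label is free GFP, which has no actin-binding domain and serves only to fill the cell. The concern about actin reporters therefore does not arise. Switching to LifeAct-GFP would introduce an actin probe into an experiment that needs none.

The remaining choices are appropriate. Matching region and frame interval matters because both affect measured speed, and averaging within animals avoids counting neighbouring cells as independent replicates. He should compare the male and female pupal means, report the difference with a confidence interval, and list the genotype and imaging conditions. He can write it up from the movies he already has.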